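Anyone growing diatoms would assume that these photosynthetic algae have no use for bacterial broth. But I read that growing them with a little beforehand yields more colonies when bacteria later deliver DNA to them, even at matched diatom numbers, possibly through altered physiology. So counting out equal cells doesn't make them equivalent.

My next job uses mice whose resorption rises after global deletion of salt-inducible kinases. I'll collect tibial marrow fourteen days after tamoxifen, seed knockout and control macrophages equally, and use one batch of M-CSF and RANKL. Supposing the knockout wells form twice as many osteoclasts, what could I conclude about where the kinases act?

Again I'd be matching numbers of cells raised in different places, whose effects may persist. The mouse corresponds to the growth plate, and altered stroma or hormones perhaps to the broth. I could mistake their influence for action inside the precursors.

For these kinases, body-wide deletion boosts osteoclast formation while deletion in culture makes no detectable difference, so carry-over might be the whole phenotype. I could report greater osteoclast-forming capacity, but couldn't claim cell autonomy. To test that, I'll treat macrophages from tamoxifen-naive floxed CreERt2 mice with vehicle or 300 nM 4-hydroxytamoxifen for 72 hours before RANKL, confirm target loss, and correct for the drug's effect in Cre-negative cells.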